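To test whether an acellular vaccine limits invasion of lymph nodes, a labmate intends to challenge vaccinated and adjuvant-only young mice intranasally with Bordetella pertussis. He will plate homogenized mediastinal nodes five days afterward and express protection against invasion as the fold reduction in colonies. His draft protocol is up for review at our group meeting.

A positive node culture can accompany either abundant bacteria in lymphoid tissue or none visible there. With some strains producing active pertussis toxin, young mice give a hundred or more colonies on day 5 while sections reveal organisms only on the capsule and in the tissue around it. His controls may therefore have little invasion for the vaccine to prevent, and fewer colonies would not by themselves show protection against it.

He should reserve matched nodes from both arms at the same harvest, detect the bacteria in sections, and counterstain with anti-B220, anti-CD3 and DAPI. Complete sections from several levels should be tiled at 40×, with separate totals for B-cell zones, T-cell zones, the capsule and area just beneath, and external tissue.

For each arm, colonies per node times the proportion of volume examined estimates how many bacteria he would see if they were inside. Where that is one or two, he must section further. Any arm with lower counts will need more imaging.

We should approve the protocol with intact bacteria in lymphocyte zones as its invasion endpoint.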